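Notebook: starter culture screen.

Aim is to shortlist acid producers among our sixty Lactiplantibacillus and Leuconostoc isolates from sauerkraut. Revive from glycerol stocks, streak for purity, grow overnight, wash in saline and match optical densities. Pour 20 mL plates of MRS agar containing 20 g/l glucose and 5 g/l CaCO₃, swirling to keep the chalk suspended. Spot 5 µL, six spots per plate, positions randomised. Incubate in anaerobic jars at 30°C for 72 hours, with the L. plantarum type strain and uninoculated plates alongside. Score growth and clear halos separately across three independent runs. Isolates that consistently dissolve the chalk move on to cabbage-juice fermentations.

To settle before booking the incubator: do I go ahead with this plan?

A halo is useful here provided that acid from the spot is what dissolves the chalk. The jar atmosphere is one alternative cause, since many anaerobic systems generate carbon dioxide, which makes calcium carbonate more soluble. That would act across the whole plate, however, and show up on your uninoculated controls. The same goes for the mild acidity of MRS and calcium binding by its citrate. Washing in saline removes acid carried over from the overnight broth.

The chalk also buffers the medium, so it could conceal weak producers. As a rough estimate, 5 g/l is 50 mM carbonate, needing up to 100 mM acid to dissolve. Your glucose is about 110 mM, enough for roughly 220 mM lactate from Lactiplantibacillus or half that from Leuconostoc. Each spot also draws glucose from the surrounding agar, so local clearing is feasible for both.

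Leuconostoc will probably give smaller halos because it diverts carbon into ethanol and carbon dioxide. That would matter if you ranked the genera together by diameter, but you are asking only for consistent clearing. Scoring growth separately also distinguishes poor growth from poor acidification. Dextran slime should not obscure the zones, because its production needs sucrose and you are supplying glucose.

Strong producers could develop broad halos by 72 hours, but six spots on a standard plate leave reasonable room, and new positions across three runs make it unlikely that an isolate will repeatedly borrow a neighbour's clearing. Swirling and a fixed pour volume limit differences in chalk depth. MRS is richer than cabbage, but your next stage tests that difference directly.

I would book the incubator and go ahead as planned. I am fairly confident that the risk of a misleading shortlist is low, although many of these isolates may pass.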